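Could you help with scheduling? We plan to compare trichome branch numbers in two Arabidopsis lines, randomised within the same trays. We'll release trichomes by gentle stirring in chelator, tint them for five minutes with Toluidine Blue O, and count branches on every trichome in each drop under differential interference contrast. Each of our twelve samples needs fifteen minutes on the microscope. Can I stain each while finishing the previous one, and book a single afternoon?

Growth position would be the usual worry, but randomising the plants covers it. I did pause at a brief chemical treatment of nearly undamaged cells, since reagents that enter poorly understate what is there. A chemical aimed at the inner face of a membrane transporter, for example, seems a feeble inhibitor until detergent lets it in. Stirred trichomes are similarly pale after five minutes, probably through slow dye entry, and for pectin scoring they should get an hour.

To mislead you, though, colour would have to determine either your measurement or which cells you include. Your optics show the outlines of unstained cells, and you count them all. Many will be faint, but their branch numbers will be the same.

Keep the five-minute tint and stagger the samples as proposed. Twelve need three hours of viewing, so book about four to allow for changing slides.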